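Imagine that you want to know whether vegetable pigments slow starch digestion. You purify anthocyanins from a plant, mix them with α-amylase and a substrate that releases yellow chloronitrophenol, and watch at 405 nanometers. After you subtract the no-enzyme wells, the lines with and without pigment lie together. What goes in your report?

Get a rate that doesn't depend on light before you write “inactive.” With black carrot pigments, purified or not, less product can look like just as much, and subtracting those wells won't fix it.

So use a calorimeter. Give one millimolar substrate a single shot of enzyme, to five nanomolar. Run it without pigment, with a hundred micromolar, and at your original dose. An inhibitor spreads the same heat over a longer time. Experience differs among plants and laboratories, so test your own material. When only heat shows inhibition at your original dose, let heat decide the ranking.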